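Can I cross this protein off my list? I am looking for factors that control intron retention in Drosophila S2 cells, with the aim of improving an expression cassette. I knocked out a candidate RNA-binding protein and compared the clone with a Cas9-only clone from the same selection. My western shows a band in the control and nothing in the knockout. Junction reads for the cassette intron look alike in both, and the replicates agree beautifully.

Data like yours come from two lineages that each survived selection and cloning, and either may have changed along the way. A control can end up with much less of your protein than the starting culture and still give a band.

Call the spliced fraction at protein level x f(x). You want f(parental) − f(0), but you measured f(control) − f(0). A control with a tenth of the normal amount shows a tenth of a linear effect, and perhaps nothing if there is a threshold. Every replicate shares that bias. Keep the candidate until you have done the following, above all the first step.

1. Grow the original S2 cells, several controls and the knockout together, inducing them together if your cassette requires it. Quantify the protein on one blot against twofold dilutions of parental lysate, with a loading marker and any relevant induction marker.
2. Pick controls close to the parental amount, and assay splicing in the parent too.
3. Calculate spliced/(spliced + unspliced) for each intron, since raw junction counts also track RNA abundance.
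4. Test several established targets, if there are any, by RT-PCR or qPCR. A lone responder may simply need very little protein.
5. Add the protein back to the knockout in steps reaching the parental level. This separates dosage from other clonal changes if the parent differs from both clones. Because clones can adapt, also deplete it acutely in parental cells or titrate it against a minigene.
6. Cross it off for these conditions if the control matches the parent, known targets respond and acute depletion also leaves your intron unchanged. If the control's level is low or unknown, record only that these clones did not differ detectably.

The evidence for weak controls comes from one cell line, and their cause and frequency are unknown. Your blot will tell you whether your fly cells are affected.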